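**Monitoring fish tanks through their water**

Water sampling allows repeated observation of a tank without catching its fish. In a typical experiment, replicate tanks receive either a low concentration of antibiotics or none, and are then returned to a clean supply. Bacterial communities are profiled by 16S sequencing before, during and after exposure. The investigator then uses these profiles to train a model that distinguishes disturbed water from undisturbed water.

Most investigators begin by marking every post-dose sample disturbed, since host microbiomes recover slowly. Water, however, can take two weeks to respond to low doses and look normal after one week of washout, while skin remains altered. Such labels probably increase false alarms. Instead, compare training tanks with same-day controls using Bray–Curtis distances at equal depth and tank-level PERMANOVA. Reserve the positive label for dates when treated-to-control distances exceed those among controls and at baseline, and exclude ambiguous dates. These timings have limited support, so establish them for each system.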